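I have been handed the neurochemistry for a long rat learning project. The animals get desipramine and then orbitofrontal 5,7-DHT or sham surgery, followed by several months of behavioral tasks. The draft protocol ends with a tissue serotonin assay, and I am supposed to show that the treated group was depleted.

What I need is evidence of depletion during the decisive task. Local infusion mostly spares the cell bodies, and an early orbitofrontal loss of around four fifths can disappear in about three months. I should therefore expect normal final values and reject nobody for them. I'll request that task early, plus separate lesioned rats and shams to collect as it starts. Each group needs 16 × (SD/difference)² + 1 animals, plus spares, for 80% power at two-sided 0.05. Since the time course is thinly documented, later claims will need another collection.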